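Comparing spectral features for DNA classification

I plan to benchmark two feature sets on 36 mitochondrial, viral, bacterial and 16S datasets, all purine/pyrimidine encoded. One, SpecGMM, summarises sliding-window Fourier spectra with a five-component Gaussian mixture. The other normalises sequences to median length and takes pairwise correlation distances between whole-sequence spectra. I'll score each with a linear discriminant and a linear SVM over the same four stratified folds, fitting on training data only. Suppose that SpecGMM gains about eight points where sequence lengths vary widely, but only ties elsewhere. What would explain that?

The two methods differ most in how they handle length. To compare whole-sequence spectra point by point, the distance method must force every sequence to the median length. Truncating long sequences discards information, while padding short ones adds artificial content that alters their spectra. When lengths are similar, little is changed. When they vary widely, the correlation distances partly reflect how much each sequence was cut or padded, and relatives of different lengths can look dissimilar.

SpecGMM uses windows of a fixed size, so every spectrum shares a frequency axis, and the whole sequence contributes. A longer sequence simply supplies more windows to a summary of the same size. Local patterns, such as the three-base periodicity of coding regions, are preserved.

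Could the linear classifiers simply suit the mixture features better? A general preference of that kind should also show on datasets of uniform length, where the methods tie. The classifiers and folds are the same throughout, and the gain follows a property of the sequences that directly affects one method's preprocessing. Classifier choice might shift the exact margin, but it is a poor explanation for this pattern.

The likely explanation is that SpecGMM avoids the information loss and distortion caused by median-length normalisation. It gains about eight points where that step is damaging, and ties where the step is nearly harmless and both feature sets capture similar taxonomic signal.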